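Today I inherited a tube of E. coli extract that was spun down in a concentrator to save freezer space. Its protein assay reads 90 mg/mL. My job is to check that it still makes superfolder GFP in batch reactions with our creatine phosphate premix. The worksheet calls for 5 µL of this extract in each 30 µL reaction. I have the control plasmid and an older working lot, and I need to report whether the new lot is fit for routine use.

The usual approach is to keep the standard premix and tune magnesium, and its flaw appears when the reaction contains far more extract protein than the normal 10–20 mg/mL. The nucleoside triphosphate (NTP) optimum then moves upward, and yield can fall badly unless NTPs are raised two- or threefold.

Does that apply to me? What counts is the concentration in the assembled reaction. Mine is 90 mg/mL × 5 µL ÷ 30 µL, or 15 mg/mL. The stock is dense, but the reaction is entirely ordinary. I have no reason to add NTPs, and high levels could inhibit extract this dilute.

I will therefore use the premix as written and run our normal magnesium series, allowing for whatever magnesium the extract carries in. The older lot goes alongside at the same final protein concentration, with the same plasmid and a no-DNA blank for each lot. I will compare the best yield from each across replicate reactions. If the new lot is weak, I will look at handling, freezing and losses in the concentrator.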